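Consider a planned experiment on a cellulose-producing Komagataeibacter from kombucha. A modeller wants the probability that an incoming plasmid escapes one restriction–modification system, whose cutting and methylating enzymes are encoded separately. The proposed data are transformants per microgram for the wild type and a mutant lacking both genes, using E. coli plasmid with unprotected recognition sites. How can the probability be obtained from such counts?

Use a mutant lacking only the endonuclease as the reference. To see why, let C be the efficiency without this system's cutting, and let p be the probability of escaping it. Assuming equal DNA entry and establishment, the wild type gives W = Cp and the endonuclease mutant gives E = C. Hence p = W/E, and fold restriction is E/W. Estimate it from replicate differences in log efficiency.

Removing the methyltransferase as well can, in some bacteria, derepress a nuclease that targets methylated DNA. Let q be the probability of escaping any such new barrier. The double mutant gives D = Cq, so D/W = q/p. This equals fold restriction only when q = 1. If q is close to p, the ratio approaches one however strong the original system is.

To examine q, transform the double mutant with equal amounts of plasmid from itself, wild type and E. coli. Similar yields suggest that q is near one for this plasmid. If its own does clearly best, test for rescue by methyltransferase expression against an empty vector. Give the modeller W/E as the escape probability.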